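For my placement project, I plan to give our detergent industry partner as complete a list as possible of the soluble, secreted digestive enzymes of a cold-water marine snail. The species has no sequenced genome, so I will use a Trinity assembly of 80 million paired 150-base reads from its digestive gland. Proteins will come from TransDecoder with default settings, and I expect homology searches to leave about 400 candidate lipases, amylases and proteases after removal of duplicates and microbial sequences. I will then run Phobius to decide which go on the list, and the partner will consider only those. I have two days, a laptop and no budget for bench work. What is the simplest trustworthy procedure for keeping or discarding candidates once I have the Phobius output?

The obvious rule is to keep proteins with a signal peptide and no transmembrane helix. But are we giving Phobius the proteins that the snail actually makes? Our starts are only TransDecoder's guesses. If the frame stays open upstream of the true start, we may have translated some leader, whether the header says complete or 5′ partial. A signal peptide is recognised at the beginning of a sequence, so one buried behind extra residues could look like a membrane helix, and our partner would never see that enzyme.

We can test this cheaply. For each negative with a helix near its N-terminus, let's find the closest methionine before the helix, delete everything ahead of that methionine and repeat the prediction. We accept the new start only if a signal peptide appears. Our list then takes positives from either run that have no further helix. Fragments whose beginnings are missing cannot be judged this way, so we include them as unconfirmed when their best matches are secreted, and drop the rest.

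Because shortening might also disguise a true anchor, we should compare each accepted start with our existing homology alignments. We can be confident that this loses fewer enzymes than a single pass, though secretion remains a prediction.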